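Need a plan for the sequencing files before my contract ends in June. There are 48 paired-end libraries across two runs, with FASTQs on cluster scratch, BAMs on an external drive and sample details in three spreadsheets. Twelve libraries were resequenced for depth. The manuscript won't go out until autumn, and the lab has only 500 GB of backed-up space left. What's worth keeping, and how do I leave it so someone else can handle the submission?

Keep the raw FASTQs, one sample sheet, the code and the final processed results, and deposit the data yourself now, privately until publication. That gives you a free archive copy and leaves your colleague little to do beyond releasing it.

1. Copy the FASTQs off scratch this week, before a purge takes them. Keep them gzipped, generate MD5 checksums and verify the copies. At 2 to 5 GB per library, typical of RNA-seq, they would fit in your space. If they don't, ask IT for archive storage and hold two separate copies until deposition.
2. Merge the spreadsheets into one table with a row per FASTQ pair, giving sample, library, condition, replicate, kit, index, instrument, run, filenames and checksums. Expect 60 pairs, or 120 files, if the twelve were each sequenced twice and lanes aren't split. Keep the original sheets too.
3. Keep the resequenced files separate under the same library ID, so nobody mistakes them for extra replicates, and record where you merged them.
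4. Back up the count matrices or other final outputs, QC reports, scripts, software versions and exact genome and annotation releases. Leave the BAMs on the external drive as a convenience, once you've confirmed that you can regenerate one.
5. Submit at least a month before leaving. Use GEO for expression or chromatin data, as it passes the reads to SRA, or ENA or SRA directly for genomic reads. Identifiable human data need controlled access through EGA or dbGaP, which takes longer. Set the release date well beyond autumn, and use an account your PI controls, since your email may expire.
6. Write the sequencing methods and a one-page README with file locations, accessions, the release date, reviewer access instructions and your future contact details.

Finally, have a named colleague trace one resequenced sample from the sheet to its results using only the README, while you're still there to fill the gaps.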